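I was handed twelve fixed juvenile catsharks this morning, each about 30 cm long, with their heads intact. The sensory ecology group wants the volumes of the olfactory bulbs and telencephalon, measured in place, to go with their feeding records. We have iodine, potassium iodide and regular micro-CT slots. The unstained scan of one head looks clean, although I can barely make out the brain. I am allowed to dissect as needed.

That clean scan cannot tell me what will happen after staining. Lenses take up so much iodine that they harden the beam, casting streaks and a dark band across nearby brain. Calibration will not repair a local error, so both lenses must come out first.

With the head moist, I will nick each eye where cornea meets sclera, cut the suspensory ligament and accommodatory muscle, and lift the lens out without tugging. The eye cups stay, which protects the optic nerves and brain. The braincase can stay shut too, since stain enters through the skin, nostrils, mouth and neck.

I will try one head in 300 mL of aqueous 1% iodine and 2% potassium iodide (w/v), stirred at room temperature and renewed every two days. Ten days is my starting estimate. Scanning at each renewal, I will stop when the slower region has sharp edges, strong contrast and a grey-value interquartile range past its peak.

The lens advice rests on pilot observations, so I will inspect the orbits for streaks myself. I must also report each region's shrinkage.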